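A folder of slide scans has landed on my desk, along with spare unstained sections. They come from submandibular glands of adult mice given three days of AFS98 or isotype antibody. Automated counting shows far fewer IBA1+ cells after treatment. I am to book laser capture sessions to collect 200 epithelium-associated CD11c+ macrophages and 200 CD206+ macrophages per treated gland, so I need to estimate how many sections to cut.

These counts arise from a stain that labels both subsets, so the abundant CD11c+ cells drive the decline. Applying that decline to CD206+ cells would be a guess. A shared developmental need for CSF1R does not guarantee equal sensitivity to a short block. Nor can I presume that they survived, since laboratories see anything from relative sparing to marked loss, for untested reasons.

I will check our own tissue by staining spare sections from a few mice per arm for IBA1, CD11c and CD206. I will count each subset per unit area, sampling systematically so that epithelium, vessels and nerves are fairly represented. Treated density divided by isotype density gives each retention, provided gland size is similar.

The number of sections is then 200 × safety factor ÷ (capturable cells per control section × retention), rounded up. I will calculate it for both subsets and cut the larger number, because either could run short. Until those counts exist, I will reserve instrument time as though only a twentieth of each remains, and make no claim of selectivity.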